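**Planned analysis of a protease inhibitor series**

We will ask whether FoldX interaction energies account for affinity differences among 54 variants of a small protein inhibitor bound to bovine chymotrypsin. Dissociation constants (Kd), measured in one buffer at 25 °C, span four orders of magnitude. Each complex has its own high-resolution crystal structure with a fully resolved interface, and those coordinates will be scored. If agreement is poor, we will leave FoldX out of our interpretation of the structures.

We will score the crystal structures directly and accept the result for this series.

A score can be dismissed unfairly when its input coordinates come from a modeling program. Among modeled variants of the antibody VRC01 with two related antigens, FoldX tracks affinity with about twice the correlation after Rosetta building as after Modeller building. Here every variant has experimental coordinates. No program builds variants from a template, so there is no builder effect to test.

We will treat waters and alternate conformations consistently, run RepairPDB on each structure, and calculate the interaction energy with AnalyseComplex. Measurements will be converted by ΔG = RT ln Kd, using molar Kd and RT = 0.592 kcal/mol. We will plot calculated against measured energy and report the Pearson correlation. Its 95% confidence interval will come from 2,000 resamples of the variants, because a few extreme binders can dominate a correlation.

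If agreement is useful, we will use FoldX to help interpret these structures. If it is poor, we will omit it as planned.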